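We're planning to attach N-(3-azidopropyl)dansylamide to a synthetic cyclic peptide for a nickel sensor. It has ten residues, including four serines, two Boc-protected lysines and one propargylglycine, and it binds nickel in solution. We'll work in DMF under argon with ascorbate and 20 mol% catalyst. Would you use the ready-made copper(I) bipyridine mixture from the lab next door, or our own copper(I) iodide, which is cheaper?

You have a molecule built to catch a metal, and you want to modify it using a small quantity of a similar metal. Receptors are seldom perfectly selective, and one in excess can mop up the catalyst meant to act on it. Your peptide would outnumber copper five to one, with its serine hydroxyls and backbone amides exposed. The plain salt might give little or no conjugate, and you could wrongly drop a good sensor design.

I'd borrow the mixture. Boc protection is no guarantee with metal-binding peptides: protected caspofungin can fail to click altogether, probably through copper trapping, and 2,2′-bipyridine can restore the reaction. That finding is not consistent across labs, and extending it to your peptide is a suspicion that you should test.

Set up two small reactions at about 8 mM peptide, with two equivalents of azide and 0.4 of ascorbate as a starting point. Give one the mixture and the other the salt, and compare them by LC-MS at two hours. Unless the salt does just as well, keep bipyridine in from the start.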